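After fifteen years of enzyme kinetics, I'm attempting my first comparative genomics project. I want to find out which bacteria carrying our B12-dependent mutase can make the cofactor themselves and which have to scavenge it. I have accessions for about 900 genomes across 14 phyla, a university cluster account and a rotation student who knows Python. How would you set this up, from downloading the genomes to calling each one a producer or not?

I'd annotate every genome identically and score the pathway in sections.

1. Download the assemblies with NCBI Datasets. Run CheckM2, keep those at least 90% complete and under 5% contaminated, and classify them with GTDB-Tk.

2. Call proteins with Prodigal, confirm your mutase is present, and run KofamScan as a job array. Keep the detailed output, since divergent enzymes often narrowly miss thresholds, making producers in poorly studied phyla look incomplete. For each unannotated protein, collect hits reaching half the profile's bit score threshold at an e-value of 1e-5 or less, and assign a putative KEGG ortholog only if they all name the same one. KofamScan doesn't assign profiles lacking a threshold, so mark any steps relying on those as unassessed.

3. Score precursor synthesis, corrin ring synthesis (aerobic and anaerobic routes), and nucleotide loop assembly. Separately record lower ligand genes (bluB, bzaABCDE) and transporters (btuBFCD).

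4. Call likely producers when all three sections are nearly complete, starting at about 80% of steps each. Loop assembly without ring synthesis indicates a precursor salvager, and lacking both indicates dependence on intact cobamide. Leave intermediate cases uncertain.

5. Map the calls onto the tree and inspect operons wherever close relatives disagree or a putative assignment decides the call.

Have the student tune the rules on about 20 known genomes first, including Salmonella Typhimurium (anaerobic producer), Sinorhizobium meliloti (aerobic producer) and E. coli K-12 (salvager).

Transporters alone don't establish dependence, because producers carry them too. Missing lower ligand genes may mean a different cobamide, which could matter for your mutase's kinetics. Confirm key calls by LC-MS of cultures grown without B12.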